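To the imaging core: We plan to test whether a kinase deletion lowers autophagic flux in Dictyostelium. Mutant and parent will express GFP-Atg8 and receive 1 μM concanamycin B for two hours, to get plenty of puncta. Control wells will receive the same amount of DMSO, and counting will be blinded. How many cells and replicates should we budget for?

Solvent effects are the usual worry, but your matched DMSO wells cover them. We'd look instead at the long wait under an inhibitor whose entire effect will be read as one pathway. A drug can acquire further actions as exposure lengthens, and subtracting vehicle removes none of them. In stressed zebrafish beta cells, an hour of methotrexate reveals folate metabolism's role in restoring NADPH, whereas eight hours conceals it, possibly because another enzyme becomes inhibited too.

By two hours, your treatment can slightly shift counts even in Dictyostelium lacking autophagy, probably through other structures that the reporter labels. Added spots would overstate flux and could make a severe defect look partial, whatever your sample size.

Please budget first for a timing pilot that includes an atg1 knockout with your reporter. Count about 200 cells per group at 30, 60, 90 and 120 minutes, with drug and vehicle, in three experiments. Treat for long enough that lysosomes are impaired and the parent reliably accumulates puncta, but stop before the knockout responds, even though the block may be partial. Then size the main experiment from the accumulation and scatter at that time.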